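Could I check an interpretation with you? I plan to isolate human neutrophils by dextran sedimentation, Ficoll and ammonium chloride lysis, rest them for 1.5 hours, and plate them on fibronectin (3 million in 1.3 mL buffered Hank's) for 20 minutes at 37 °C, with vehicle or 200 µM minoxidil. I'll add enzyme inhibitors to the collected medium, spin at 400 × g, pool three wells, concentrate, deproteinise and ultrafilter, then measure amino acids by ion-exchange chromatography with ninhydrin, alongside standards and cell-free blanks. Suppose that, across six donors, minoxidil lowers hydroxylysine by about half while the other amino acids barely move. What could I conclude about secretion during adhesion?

The first thing I would consider is peak identity, because ammonia elutes near hydroxylysine and you use ammonium chloride. To explain the result, though, carryover would have to survive washing, overlap the peak and respond to minoxidil. Ammonia leaves cells quickly, and both treatments share one preparation, so this is unlikely. Spiking a sample with hydroxylysine would help confirm the assignment and its separation from neighbours such as ethanolamine.

Cell leakage or unequal recovery could also change the amounts measured. However, a twofold difference in either should move many amino acids together, and yours barely change. Reduced attachment or spreading could contribute more selectively, so look at the wells, but that would be a route by which the drug affects release.

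The more substantial risk is reading a mechanism into the result. Minoxidil is known for suppressing lysyl hydroxylase, largely by lowering its expression over hours. That enzyme modifies lysine within proteins, which must then be degraded to yield free hydroxylysine. Twenty minutes is very short for that sequence, so altered release or breakdown of existing material is more plausible.

You could conclude that 200 µM minoxidil selectively halves the net release of free hydroxylysine by neutrophils during 20 minutes on fibronectin, without generally suppressing amino acid release. That would not establish lysyl hydroxylase inhibition, a particular secretory route or a role for hydroxylysine in adhesion. To say that adhesion itself triggers the release, you would need matched cells kept from attaching.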